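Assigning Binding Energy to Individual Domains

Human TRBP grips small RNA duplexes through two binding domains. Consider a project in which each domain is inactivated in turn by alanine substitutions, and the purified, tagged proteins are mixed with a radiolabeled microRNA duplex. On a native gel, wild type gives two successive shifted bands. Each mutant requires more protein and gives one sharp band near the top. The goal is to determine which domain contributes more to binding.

A single band need not be a 1:1 complex. Disabling one TRBP domain can weaken binding yet enlarge the complex, apparently through multimerization. The mechanism is unproven, and the behavior may depend on preparation and buffer, so composition must be established for the samples at hand.

Begin with parallel titrations from subnanomolar to micromolar protein, using both wild-type bands as landmarks. Since mobility also reflects charge and shape, the essential test is gel filtration at three or more protein concentrations across the binding transition. Immunoblot the fractions, and run RNA and protein separately as controls. A stationary peak suggests a defined complex, whereas growing mass suggests multimers. Light scattering can settle uncertain stoichiometries. Competition with unlabeled RNA may expose extra subunits by producing a faster complex, but direct probe release does not exclude a stable oligomer.

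The expression ΔΔG = RT ln[Kd(mutant)/Kd(wild type)] measures a domain's contribution only when stoichiometries agree. When they differ, tabulate apparent Kd values with sizes, and compare the domains using fragments shown to be monomeric.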